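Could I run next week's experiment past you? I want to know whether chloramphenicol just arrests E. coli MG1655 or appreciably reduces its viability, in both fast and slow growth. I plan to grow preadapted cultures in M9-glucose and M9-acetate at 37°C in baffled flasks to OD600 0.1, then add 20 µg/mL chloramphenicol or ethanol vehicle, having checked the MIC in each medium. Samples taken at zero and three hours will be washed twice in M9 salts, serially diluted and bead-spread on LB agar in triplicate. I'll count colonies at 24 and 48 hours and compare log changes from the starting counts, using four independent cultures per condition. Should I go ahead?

Colony counts report how many cells can resume growth once the drug is removed, which is the distinction you need. Simple arrest should leave counts near their starting value, while appreciable killing should lower them. Comparing with time zero also avoids mistaking growth of the vehicle culture for death in the treated one.

Drug carryover could imitate killing, but chloramphenicol binds reversibly, and two washes followed by dilution should leave far too little to inhibit colonies. Slow recovery, particularly after moving from acetate to LB, could also depress early counts, but your 48-hour reading allows for that. Cells can be lost from the small pellets obtained at OD600 0.1, although the starting samples receive the same handling, and modest differences in recovery are unlikely to resemble a tenfold kill.

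In the other direction, cells already close to division may finish dividing after translation stops, concealing some death. That effect should be roughly twofold at most, so it limits the interpretation of small changes without hiding substantial killing. Continued growth through underdosing is unlikely to mislead you, since you will have checked the MIC in each medium.

The two media do differ in what three hours represents. As a rough estimate, it covers three doublings on glucose and one or fewer on acetate. The acetate vehicle counts may therefore rise only modestly, and your conclusion will apply to equal exposure time. That is still a fair test of whether viability falls. Preadaptation, low starting density and baffled flasks make it unlikely that lag, starvation or poor aeration will confuse the treated cultures.

I am fairly confident that this design will distinguish arrest from appreciable loss of viability over three hours in both media. Go ahead as planned.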